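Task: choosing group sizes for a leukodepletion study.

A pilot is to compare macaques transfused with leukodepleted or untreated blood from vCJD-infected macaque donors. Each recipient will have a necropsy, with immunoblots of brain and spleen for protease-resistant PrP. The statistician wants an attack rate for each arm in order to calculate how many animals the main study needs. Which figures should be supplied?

An attack rate from blots arises by counting only animals that accumulate protease-resistant PrP in brain or spleen. Intravenous vCJD blood also causes disease without that accumulation. Across mice and macaques, expect over half of neurologically sick recipients to be blot-negative, with at least some harbouring prions.

This could distort the difference between arms. On very limited evidence, leukodepleted blood gives macaques spinal disease in place of classical vCJD. If that happens in the pilot, blots would exaggerate protection and the main study could be too small. Check as follows.

1. Provide controls of the same age, transfused with uninfected macaque blood. Monitor all animals for clumsy hands and weak limbs or tails.
2. At every necropsy, including those of healthy survivors, take spleen, brain with brainstem, and cervical, thoracic and lumbar cord with dorsal roots. Preserve fixed and frozen portions.
3. Immunostain for PrP, including the cord, irrespective of blot results. Use positive and aged negative cord as references. Most macaques with spinal disease stain negative too, so continue even when the slides are clear.
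4. Give histology the most attention. On coded slides, grade spongiform change and vacuolation by brain region and cord level, and search the lower cervical cord and brainstem for bilateral necrosis-like lesions. If controls look alike, suspect ageing, foreign blood or artefact.
5. List animals with unexplained signs or lesions but no abnormal PrP as suspected cases. Investigate other diagnoses and bioassay a selection. Apply this whole examination to the bioassay recipients, since only some will be affected and they are often blot-negative too. Do not dismiss a case on negative PMCA or RT-QuIC, as both miss infectious macaque tissue.

Supply each arm's attack rate with and without spinal-only, symptom-free and suspected cases, and have the statistician calculate group sizes under each definition before committing any animals.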